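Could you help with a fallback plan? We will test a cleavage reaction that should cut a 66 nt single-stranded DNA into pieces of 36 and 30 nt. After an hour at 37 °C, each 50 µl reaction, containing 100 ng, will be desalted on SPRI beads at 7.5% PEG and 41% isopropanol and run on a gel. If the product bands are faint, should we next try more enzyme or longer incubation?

Between your reaction and your readout lies a step that keeps some molecules and rejects others. When the change being studied also alters the chance of being kept, the evidence for it can disappear. Cultured marrow fat cells offer a warning: they can sink, probably for want of enough lipid, so someone collecting only floating cells could decide that none had formed.

Your reaction shortens DNA, and the beads select by length. Uncut substrate will reach the gel while the products mostly go to waste, making a good enzyme look feeble.

At 41% isopropanol, a 66-mer is recovered almost completely, but expect only about a tenth of your larger product and 4% of the smaller. Even half recovery of a 30-mer takes about 53%. So change the cleanup first. Use 54.5%, adding 234 µl of bead suspension (20% PEG, 2.5 M NaCl) and 341 µl of isopropanol, which should return about 60% of the 30-mer. Measure recovery with an oligo of each length in your reaction buffer, and correct each band separately before deciding whether the reaction needs help.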